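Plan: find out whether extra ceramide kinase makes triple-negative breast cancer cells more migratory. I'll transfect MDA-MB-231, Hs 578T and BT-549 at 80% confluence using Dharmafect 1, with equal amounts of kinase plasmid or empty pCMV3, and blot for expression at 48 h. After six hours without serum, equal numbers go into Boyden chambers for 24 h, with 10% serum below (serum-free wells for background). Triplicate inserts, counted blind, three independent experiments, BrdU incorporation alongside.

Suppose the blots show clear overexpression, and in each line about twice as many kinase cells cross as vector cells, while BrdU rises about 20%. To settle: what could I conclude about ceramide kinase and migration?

Lipid transfection can stress cells and alter their movement, but the vector cells receive the same reagent and amount of DNA, and equal numbers are loaded afterwards. To produce a twofold difference, stress would have to disable about half of the vector cells relative to the kinase cells in all three lines. That is unlikely, particularly as the burden of making extra protein falls on the kinase cells. Dharmafect 1 is mainly an siRNA reagent, but the blots establish that plasmid delivery worked.

Extra division could also inflate the count. However, doubling it requires one whole additional division during the 24 hours. If these cells divide roughly once a day at most, and the BrdU rise reflects 20% faster growth, cell numbers would increase by only about 15% over vector, leaving most of the effect unexplained.

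Provided the difference remains after subtracting the serum-free background, the supported conclusion is that ceramide kinase overexpression increases migration towards serum roughly twofold in these three lines, with at most a small contribution from proliferation. A similar fold rise in the serum-free wells would point to greater general motility. Whether the effect requires catalytic activity, or whether the endogenous kinase is needed for migration, remains a separate question.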